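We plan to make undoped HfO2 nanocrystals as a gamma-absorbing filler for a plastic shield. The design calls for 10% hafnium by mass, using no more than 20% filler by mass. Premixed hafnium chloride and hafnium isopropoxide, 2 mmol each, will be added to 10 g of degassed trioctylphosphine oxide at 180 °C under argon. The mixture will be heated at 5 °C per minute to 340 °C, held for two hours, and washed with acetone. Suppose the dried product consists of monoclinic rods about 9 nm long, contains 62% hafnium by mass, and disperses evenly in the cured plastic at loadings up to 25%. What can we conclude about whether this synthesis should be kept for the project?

The design needs 10% hafnium in the finished plastic, and your dried product contains 62%. That means a filler loading of about 16.1% by mass, comfortably below the 20% limit. At the limit you would have 12.4% hafnium, and both loadings fall within the range that disperses evenly. On those numbers, the synthesis does its job.

If keeping it proved a mistake, the most plausible reason would be that the powder carried too much material other than oxide. Pure hafnium dioxide is about 85% hafnium, so roughly 27% of your product is something else, presumably mostly phosphorus-containing ligands and residual trioctylphosphine oxide. That is unsurprising for such small rods. But the 62% was measured on the dried product, so this burden is already counted, and the design would tolerate a hafnium content as low as 50%. Washing harder could strip the coating that probably gives you the good dispersion.

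The monoclinic phase and rod shape are no objection either. Gamma attenuation depends essentially on which elements are present and how much of each lies in the beam, so another crystal form would offer no useful gain at the same hafnium loading. Surface defects could matter in a scintillator, but you are asking this filler only to absorb.

Clumping or settling could leave weakly shielded regions, yet you have even dispersion in the cured plastic beyond the loading you need. The organic coating might soften the polymer, but it would make up only about 4% of the composite, and nothing you describe suggests a curing problem. Whether the shield is thick enough for your photon energies is a separate design question.

I would keep the synthesis unchanged and formulate at about 17% filler, giving roughly 10.5% hafnium. I am confident that this meets the stated requirements. The only precaution I would add is to measure hafnium in each new batch and adjust the loading, since washing can vary.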